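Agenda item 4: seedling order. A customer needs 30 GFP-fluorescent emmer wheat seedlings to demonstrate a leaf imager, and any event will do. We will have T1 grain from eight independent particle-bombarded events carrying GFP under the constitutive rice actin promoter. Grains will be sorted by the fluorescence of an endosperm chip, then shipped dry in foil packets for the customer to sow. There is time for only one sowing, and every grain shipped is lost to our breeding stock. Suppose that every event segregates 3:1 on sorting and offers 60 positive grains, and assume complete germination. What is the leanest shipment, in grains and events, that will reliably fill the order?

What I score is a chip of endosperm, which is then thrown away. What the customer images is a leaf grown from the embryo. The two tissues inherit the same parental alleles, so a positive chip should mean a transgenic embryo. Sorting has already removed the negative quarter, and I needn't allow for it again. Dry shipping won't alter the genotype, and germination is given.

That gets the gene into the seedling, but it still has to be expressed there. Rice actin is normally active in wheat leaves. Bombardment, however, often produces multiple or rearranged copies, and insertion position or silencing can leave an event bright in endosperm and dim in foliage. A 3:1 ratio suggests one expressing locus without establishing its structure or leaf activity. Nobody sees a leaf before the only sowing.

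Such a failure would tend to affect siblings together. Thirty grains from one event could all fail, and sending all sixty would hardly help. Thirty spread across events would fall short if any failed. I need spare grains distributed so that each event carries little of the order, and using all eight does that most cheaply.

Four per event makes 32, which cannot survive one failed event. Five makes 40 and survives two, with nothing spare. Six makes 48 and survives three, or two plus a few individually dim plants. I don't know the true failure rate. If it were one event in five, 40 grains would succeed about 80% of the time and 48 about 94%. Covering a fourth failure takes around 64, a substantial further loss of stock for a small gain.

I'll ship 48 chip-positive grains, six from each of the eight events. Poor leaf expression is an unmeasured risk, and this still supplies 30 fluorescent seedlings if three events fail entirely. I think it very likely, though not certain, to fill the order.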